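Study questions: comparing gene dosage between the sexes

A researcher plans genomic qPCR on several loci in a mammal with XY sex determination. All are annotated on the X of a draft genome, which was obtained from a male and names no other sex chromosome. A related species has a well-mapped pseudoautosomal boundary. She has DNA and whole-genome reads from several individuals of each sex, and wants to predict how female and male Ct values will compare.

**1. Why can she not predict the results from each locus's position relative to that boundary?**

Doing so allows only two copies to one, or equal copies. Her assembly may also contain megabases of Y misplaced within the X or an autosome, making some loci absent from females.

**2. What should she measure, and what does it predict?**

She should normalise each individual to autosomal depth, preserve zero-coverage sites, and calculate S = 1 − (mean female depth / mean male depth) in local windows. A score near −1 indicates X-specific sequence, with females one cycle earlier. A score near 0 predicts equal Ct. A score above about 0.7, meaning female depth below 30% of male depth, marks candidate Y and predicts no specific amplification in females.

**3. Does the score settle whether a locus is on the Y?**

It does not. Candidates need consistent coverage differences across individuals and confirmation by male-specific PCR. True Y can also fall short when X or repeat reads map to it, so she should see where Sry scores and test doubtful loci in both sexes.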